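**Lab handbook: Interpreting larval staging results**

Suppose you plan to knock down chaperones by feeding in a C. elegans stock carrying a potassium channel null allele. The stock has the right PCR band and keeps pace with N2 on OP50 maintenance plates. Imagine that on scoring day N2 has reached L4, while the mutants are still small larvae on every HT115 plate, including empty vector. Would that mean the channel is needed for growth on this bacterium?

It would show only that the stock is sensitive to its food. A nearly silent background mutation can turn severe on a new diet. RB2355 gives this very pattern because of a mutation in the copper importer gene *chca-1*, rather than its listed *lev-1* deletion.

1. Time egg to mid-L4 for the stock and N2 on OP50 and empty-vector HT115 in parallel. This measures the extra delay without any knockdown.
2. Keep OP50 off the HT115 plates. As little as 1% weakens the *chca-1* delay, so carryover could mislead you.
3. Grow an independent channel null on HT115. This is the key comparison, because PCR says nothing about the rest of the genome. Normal growth puts your stock's background under suspicion.
4. Outcross and time genotyped lines on HT115. Delay that persists without the channel allele points to a second mutation.
5. Credit the channel if independent alleles share the delay and a wild-type copy rescues it. If the independent null grows normally, run the knockdowns in that strain, or in an outcrossed line that retains your allele and develops on time on pure HT115.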